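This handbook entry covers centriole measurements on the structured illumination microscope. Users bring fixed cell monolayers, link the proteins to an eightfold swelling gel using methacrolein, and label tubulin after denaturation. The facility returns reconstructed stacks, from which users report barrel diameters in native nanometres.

Anchoring is customarily left for an hour or more, but with methacrolein this restrains centrioles, which come out about a third narrower after three hours.

1. Prepare the PBS first, because overrunning to 20 minutes sacrifices roughly 15% of the diameter.
2. Apply 0.1% methacrolein at 37 °C for 7–10 minutes, since both shorter and longer treatments reduce expansion.
3. Drain at once and wash three times, 5 minutes each, to end the exposure before gelation.
4. Confirm that expanded diameter over known native diameter equals the gel factor, because this timing has had limited validation.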